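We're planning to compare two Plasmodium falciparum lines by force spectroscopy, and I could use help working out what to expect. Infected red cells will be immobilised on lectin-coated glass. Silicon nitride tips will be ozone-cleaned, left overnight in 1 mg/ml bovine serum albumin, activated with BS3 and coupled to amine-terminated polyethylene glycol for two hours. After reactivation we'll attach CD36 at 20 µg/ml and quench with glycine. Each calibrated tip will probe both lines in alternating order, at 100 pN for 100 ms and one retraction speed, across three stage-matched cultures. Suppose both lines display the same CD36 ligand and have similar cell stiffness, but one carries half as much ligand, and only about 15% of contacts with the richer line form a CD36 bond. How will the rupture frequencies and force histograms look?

In single-molecule force spectroscopy, ligand density sets how often a bond forms, while the bond's chemistry and loading rate set the force at which it breaks. Your lines share the ligand, and the same tip, retraction speed and similar stiffness give them matching loading rates. Alternating the order spreads tip wear across both.

Multiple bonds could push the richer line's forces upward, but they should be rare here. With roughly independent binding, 15% adhesion corresponds to about 0.16 bonds per contact, and halving the ligand gives 0.08. Only about 8% and 4% of binding events, respectively, would then involve more than one bond, which is too few to move the main peak.

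Expect specific ruptures in about 15% of contacts with the richer line and about 8% with the poorer one. The force histograms should peak at the same force and nearly overlap once normalised to the number of events, with at most a slightly heavier high-force tail for the richer line. For equal numbers of contacts, the poorer line's raw histogram will be about half as tall.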